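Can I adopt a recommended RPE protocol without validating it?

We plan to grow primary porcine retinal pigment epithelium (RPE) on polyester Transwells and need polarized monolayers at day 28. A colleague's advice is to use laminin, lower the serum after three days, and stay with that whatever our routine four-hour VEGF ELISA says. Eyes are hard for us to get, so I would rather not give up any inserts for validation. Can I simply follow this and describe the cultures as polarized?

Best answer: Adopt the recipe, but stain for bestrophin-1 (BEST1) before you make that claim.

Your colleague is right that the ELISA alone shouldn't put you off laminin. After 28 days in 10% serum, pig RPE on laminin-coated polyester gives a scattered, roughly even basal:apical VEGF ratio over four hours, while BEST1 sits basolaterally, as it should. Bare inserts show basal VEGF bias more often, so that assay can steer you away from cells with polarized membranes. However, basolateral BEST1 has yet to be established in 5% serum. VEGF won't fill that gap, because laminin cultures lack clear basal bias at day 28 in 5% too.

1. Coat with 20 µg/mL laminin at 100 µL/cm².
2. Seed in 10% serum and change to 5% after three days. Expect about three times the day-28 resistance of laminin cultures left in 10%, although that baseline can itself vary threefold between runs.
3. Plate spares. Survival is somewhat better in 5%, but around a fifth of cultures don't reach confluence, so allow at least five for every four you need.
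4. At day 28, record transepithelial resistance and morphology, and take your VEGF samples. Multiply each concentration by its chamber volume before forming the ratio.
5. Cut 10 µm cryosections from a few inserts, stain for BEST1 and image at 63×.
6. Calculate (basolateral intensity/area) ÷ (apical intensity/area). A value above one shows basolateral enrichment. Report it beside the VEGF ratio.

Set aside the inserts for sectioning now. If their index exceeds one, and resistance and morphology are sound, keep the protocol and report polarized membranes even if VEGF comes out flat.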